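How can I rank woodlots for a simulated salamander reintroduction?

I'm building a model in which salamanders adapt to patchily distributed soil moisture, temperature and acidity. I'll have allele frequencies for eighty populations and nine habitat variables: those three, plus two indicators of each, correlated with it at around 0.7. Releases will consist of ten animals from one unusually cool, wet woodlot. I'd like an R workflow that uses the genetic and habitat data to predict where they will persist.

Use geometric genomic offset, but estimate the coefficients one habitat variable at a time. That is the choice that matters most here. In simulated patchy landscapes, putting drivers and correlated proxies into the same fit can sacrifice around a third of the explained variation in establishment. The result can be worse than simple Euclidean distance between environments. Your salamander model has those ingredients, so plan for the same problem.

1. Build Y with populations in rows and SNP frequencies in columns. Include all SNPs with minor allele frequency above 1%. Screening for outliers first doesn't reliably help.
2. Standardize the nine variables to make X, saving the means and standard deviations.
3. Run a principal component analysis on the genetic data and use it to choose K, the number of latent factors.
4. Load LEA and, for each column k, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`.
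5. Join the nine results with `cbind` to make B, which has one row for each of your L SNPs.
6. For each woodlot, subtract the source's habitat values from its own and divide by the saved standard deviations. Call that vector d.
7. Compute dᵀBᵀBd/L, which in R is `mean((B %*% d)^2)`. A smaller offset predicts a better chance of establishment.

You might be tempted to compress the habitat table into its leading principal components and fit those jointly. That doesn't recover the lost accuracy and can reduce it further.

The benefit applies to designs like yours, with one source, roughly ten founders, equally many proxies per driver and correlations no higher than about 0.8. With a hundred founders, simulated populations nearly always establish regardless of offset. The benefit is not established for wild populations or for variable sets that omit the drivers. Yours includes all three, so run the nine fits and release into the woodlots with the smallest combined offsets.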